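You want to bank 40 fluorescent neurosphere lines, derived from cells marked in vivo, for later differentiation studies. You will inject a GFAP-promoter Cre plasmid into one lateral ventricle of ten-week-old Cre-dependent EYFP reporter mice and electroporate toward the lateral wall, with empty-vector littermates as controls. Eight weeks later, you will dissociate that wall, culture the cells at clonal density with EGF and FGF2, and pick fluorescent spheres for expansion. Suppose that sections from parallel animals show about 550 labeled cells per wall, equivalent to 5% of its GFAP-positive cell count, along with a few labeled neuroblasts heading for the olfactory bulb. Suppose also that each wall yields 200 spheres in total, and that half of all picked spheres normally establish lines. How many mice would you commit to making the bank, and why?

Forty lines require about 80 fluorescent spheres. If 5% of each wall's 200 spheres were fluorescent, I would get ten per mouse and need eight mice. But the 5% refers to GFAP-positive cells, so are those the cells that make the spheres? In EGF and FGF2, spheres come mainly from transit-amplifying progenitors and activated stem cells. Most GFAP-positive cells in the wall are astrocytes or quiescent stem cells, which form spheres poorly.

Loss of the plasmid does not worry me, because recombination is permanent and inherited. Mixed spheres should be limited by clonal density, and the empty-vector littermates will reveal reporter leak or autofluorescence. None of that tells me whether the marked cells are contributing to the dividing population at harvest.

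The electroporation marks cells once, favouring those that touch the ventricle. Stem cells that were active then may have exhausted themselves within eight weeks, and their progeny will largely have left for the olfactory bulb. The label that stays behind should be enriched in dormant stem cells, astrocytes and perhaps ependymal cells. The labeled neuroblasts show that some marked lineages remain active, but a wall produces neuroblasts by the thousands, so seeing only a few gives me little reason to believe in a 5% share.

I therefore expect fewer than ten fluorescent spheres per wall, possibly far fewer. At a 1% share, eight mice would give eight lines, and the bank would need 40 mice. At a still lower share, the method would be impractical. I am fairly confident about the direction of the error, but the sections cannot give me its size, so adding a few spare animals would not protect the bank.

I would commit three electroporated mice and a control littermate now, keep the full eight-week interval, and count the fluorescent lines they yield. About 15 lines would justify eight mice in total, whereas one or none would send me back to change the labeling method before using any more animals.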